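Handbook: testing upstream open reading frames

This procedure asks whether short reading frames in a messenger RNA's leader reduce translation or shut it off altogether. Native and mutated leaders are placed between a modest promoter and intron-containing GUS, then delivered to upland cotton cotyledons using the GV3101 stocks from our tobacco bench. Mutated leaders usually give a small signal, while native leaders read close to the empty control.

Reporting complete repression could mistake poor delivery for biology, because GV3101 sacrifices about nine tenths of the attainable signal in this tissue.

1. Retest all leaders and controls in LBA4404 to reveal residual expression. EHA105 yields only about a quarter as much.
2. Run one leader in both old and new strains, as these estimates rest on little evidence.
3. If the leader's regulation involves stress, use EHA105 plus 0.01% Tween 20 throughout and omit Silwet L-77. Both Silwet and LBA4404 heighten the wound response, which could confound the comparison.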